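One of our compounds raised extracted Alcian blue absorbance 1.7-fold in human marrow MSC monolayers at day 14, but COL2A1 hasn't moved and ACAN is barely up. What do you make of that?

My best bet is that you have more cells or more retained matrix per well, without much chondrogenic differentiation. Extracted Alcian blue reports total bound dye, so a denser cell layer could easily give 1.7-fold. Normalise to DNA in parallel wells first. If the difference disappears, cell number explains it.

The extra blue could also be inside the cells, which normalising won't reveal. I'm unsure how often marrow MSCs do this, so check stained wells at 20× in brightfield and phase contrast before extracting. Count only blue extending between and beyond cells as matrix.

If there is more matrix per cell, the compound may be increasing other proteoglycans, such as versican, biglycan or decorin, or their sulphation. Check that you stained at pH 1, since hyaluronan also binds at pH 2.5, and confirm with DMMB on a papain digest. A cell-free well with compound will show whether precipitate is trapping dye.

An earlier ACAN peak is possible, but I'd expect COL2A1 to be rising by day 14 in a real response. Look at the raw Ct values, though. COL2A1 is often near the detection limit in monolayers, and if a TGF-β control also fails to raise it, this format can't settle the question.

The deciding experiment is a 21-day pellet culture with vehicle and compound, each with and without 10 ng/mL TGF-β3, ideally in three donors. Measure GAG per DNA and stain for collagen II. I'd call the compound chondrogenic only if both improve.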